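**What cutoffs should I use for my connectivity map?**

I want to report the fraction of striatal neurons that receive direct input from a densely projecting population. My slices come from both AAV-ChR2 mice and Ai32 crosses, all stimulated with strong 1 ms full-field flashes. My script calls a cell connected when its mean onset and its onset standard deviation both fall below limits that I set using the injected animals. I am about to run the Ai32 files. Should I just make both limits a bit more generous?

**Best answer**

Give the Ai32 files their own latency cutoff and keep the jitter cutoff where it is.

Reporter axons can respond later, probably because they have less ChR2 and charge to threshold more slowly. With a strong flash, the extra time should be almost identical from sweep to sweep. Since SD(L + c) = SD(L), a direct input can arrive later and remain just as precise. Your viral latency limit could therefore discard real connections, while relaxing both limits could let polysynaptic responses into the count. Either mistake would bias the fraction you report.

I would proceed as follows.

1. Check that light power, pulse length, stimulus interval, temperature and blockers match across the groups.
2. Measure flash-to-current onset in every sweep, and calculate a mean and standard deviation for each cell. Do not take timing from the averaged trace.
3. Look at onset against sweep number, so that slow drift does not disqualify a well-timed cell.
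4. Record an established monosynaptic connection with each expression route. Estimate the offset c as the reporter mean minus the viral mean, and use your old latency limit plus c as the starting Ai32 limit.
5. In those reference cells, compare means and standard deviations separately, with Mann–Whitney tests and confidence intervals. Expect shifted means and overlapping standard deviations.
6. Classify each test cell against the reference for its own route. Matching latency and low jitter support a direct connection. For cells with failures or high jitter, vary light power where you can to distinguish marginal stimulation from possible indirect recruitment.
7. Calculate the connected fraction for each route before considering pooling, and keep the latency distributions separate.

Step 5 is worth doing because similar jitter has only modest support, from a single pathway. It may not carry over to sparse inputs, near-threshold light or a different opsin.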